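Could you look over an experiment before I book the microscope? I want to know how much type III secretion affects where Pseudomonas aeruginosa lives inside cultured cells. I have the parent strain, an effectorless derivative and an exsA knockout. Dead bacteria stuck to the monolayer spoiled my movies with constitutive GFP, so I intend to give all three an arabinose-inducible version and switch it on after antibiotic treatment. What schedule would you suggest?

Change the labels before settling the schedule. In bacteria carrying that inducible construct, arabinose can lower secretion and leave fewer spreading through the cytoplasm. Your knockout remains in vacuoles either way, so you would probably underestimate the contrast.

Give the parent and the effectorless derivative GFP under a type III secretion promoter. Both can activate it without inducer, and cytoplasmic bacteria are reliably positive. Only the knockout should get inducible GFP, because the reporter needs ExsA.

Infect at ten bacteria per cell. Three hours later, switch to medium with 200 µg/mL amikacin and propidium iodide. Bring the knockout wells alone to 1% L-arabinose at 3.5 to 3.75 hours. Collect hourly images from hours 4 through 20, and record location in invaded cells that exclude the dye.

State that the reporter results cover bacteria expressing the system, since those that leave it off are invisible. Evidence for the induction effect rests on one background and one construct, so first measure spread in your parent strain under each label.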